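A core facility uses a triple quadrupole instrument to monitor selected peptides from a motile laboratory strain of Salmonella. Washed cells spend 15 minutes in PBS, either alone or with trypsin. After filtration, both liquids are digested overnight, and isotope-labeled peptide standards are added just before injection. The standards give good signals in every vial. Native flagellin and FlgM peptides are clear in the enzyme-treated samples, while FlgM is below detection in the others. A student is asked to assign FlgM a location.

**Question 1. Do the good standards and the empty control show that FlgM is on the surface?**

They do not. The standards show that the instrument could detect those peptides, but they were added after release and filtration had already happened. FlgM is a soluble exported regulator. It is tempting to expect such a protein equally in both tubes, yet washed cells in a short incubation may yield it only with protease. Flagellar damage might increase export, trypsin might free cell-associated material, or fragments might pass through handling better than intact protein. Changing the detector removes none of these possibilities.

**Question 2. How should the experiment be run and interpreted?**

First, treat washed mid-log cells, starting at 2 µg/mL trypsin for 15 minutes at 37°C, beside an enzyme-free control. Second, remove the cells and digest both supernatants with fresh trypsin for about 20 hours, so that poor digestion is unlikely to explain an absence. Third, and most importantly, classify the targets as surface-anchored, secreted or cytoplasmic before comparing signals. Flagellin forms an attached filament, whereas FlgM belongs in the secreted class and is reported as showing protease-dependent recovery. Fourth, add peptides from ribosomal proteins and elongation factor Tu to the target list, and check whether FlgM tracks these lysis markers in each strain and treatment.

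**Question 3. What remains unknown, and how could the student investigate it?**

A signal below detection does not establish zero secretion, and its appearance with trypsin does not establish new synthesis. Evidence for the pattern is limited, and its cause is unresolved. Three reasonable but untested checks would help. Spiking intact protein into a control before cell removal would measure the losses that the peptide standards miss. Inactivated trypsin would show whether cleavage is required. Immunoblots of pellets and supernatants would follow the protein's release.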